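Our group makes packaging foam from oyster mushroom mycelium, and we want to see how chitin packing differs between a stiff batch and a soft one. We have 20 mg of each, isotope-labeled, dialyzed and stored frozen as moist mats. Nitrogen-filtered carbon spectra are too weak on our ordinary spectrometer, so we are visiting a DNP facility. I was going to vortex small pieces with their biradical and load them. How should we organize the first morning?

Spend the start of it with a mortar and pestle. Vortexed pieces can look soaked yet give the same wall signal with the microwaves on as off, and further mixing may change nothing. The biradical probably needs force to reach the crowded wall polymers.

For each batch, cover about 5 mg of moist mat with 50 µL of newly made 10 mM AMUPol in 60:30:10 (by volume) d8-glycerol/D2O/H2O. Grind it thoroughly in that liquid for 10–15 minutes, then load about 3 mg into a 3.2 mm sapphire rotor.

Near 100 K, divide the microwave-on cross-polarization intensity at 99–105 ppm by the matching microwave-off intensity, and measure the buildup there. Hope for a ratio of roughly 30 and a buildup time of 3–5 seconds. That gain cuts averaging about 900-fold, although it is not established across fungi, so check both batches before allotting time. Regrind if glycerol is enhanced but the wall lags. If neither is enhanced, examine the radical and microwave source.

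Since packing is your question, run ordinary spectra of ground and unground material at home to look for changes.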